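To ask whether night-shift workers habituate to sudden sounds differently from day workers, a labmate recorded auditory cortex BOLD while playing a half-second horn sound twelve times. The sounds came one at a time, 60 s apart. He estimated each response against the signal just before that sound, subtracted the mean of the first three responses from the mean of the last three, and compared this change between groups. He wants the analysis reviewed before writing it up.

The natural first move is to compare early responses with late ones, and here that is the right analysis.

Such a comparison can mislead when brief stimuli are packed into a block. Each response then lands on the undershoots of earlier ones, and a group with weaker undershoots keeps a higher plateau without adapting any less. In that design, the post-block offset has to be measured and accounted for.

These sounds were a full minute apart. The BOLD response to a brief sound, including its undershoot, has essentially ended within about half that time. The twelfth sound therefore starts from a recovered signal just as the first does. Nothing accumulates, and there is no reason to match the groups on undershoot or adjust for it.

He can finish in the ordinary way.

1. Apply the usual motion and drift corrections, using the same exclusion rules for both groups. Sudden sounds can make people flinch, especially on the first trials.
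2. Express each trial as percent change from the mean of the 4 s before its sound.
3. Average a window around the peak, roughly 4–6 s after the sound. Confirm it on the trace pooled across all participants, so that the choice favors neither group.
4. For each person, calculate the mean of trials 10–12 minus the mean of trials 1–3. A negative value indicates a declining response.
5. Compare these changes with Welch's t-test, and report the group difference with its confidence interval.
6. Report the early amplitudes too, since a group that starts higher has further to fall, and plot all twelve trials to show the course of the decline.

A reliably smaller decline in one group, from a comparable starting level, can be reported as less habituation of the BOLD response. His approach stands.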